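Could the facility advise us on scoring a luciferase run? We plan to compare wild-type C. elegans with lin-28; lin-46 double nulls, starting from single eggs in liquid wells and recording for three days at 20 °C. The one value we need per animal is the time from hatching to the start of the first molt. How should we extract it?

Reply: With this strain, reading molts from light alone gives us pause, since a faulty event can lose its usual signature and be mistaken for another. In liquid, these animals can fail to shed the pharyngeal cuticle at the fourth molt. A steep rise then replaces the dip, inviting a false call of bursting and a short molt count.

That may well happen in your wells, but it could mislead you only if you were scoring that molt or the animal's fate. Your interval has closed long before then. Use ordinary dip detection: mark hatching at the onset of luminescence, mark the start of the first dip, and subtract. Keep animals whatever their later traces do. You needn't recover any for microscopy.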